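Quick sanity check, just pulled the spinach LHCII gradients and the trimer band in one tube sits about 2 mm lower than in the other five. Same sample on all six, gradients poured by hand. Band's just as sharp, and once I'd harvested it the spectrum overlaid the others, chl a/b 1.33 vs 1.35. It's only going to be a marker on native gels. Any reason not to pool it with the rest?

No, go ahead and pool it. A 2 mm shift is ordinary variation for hand-poured gradients, and 1.33 versus 1.35 is within measurement error and right for LHCII. With an equally sharp band and matching spectrum, there's nothing to suggest a different species.

Mix gently, keeping it cold and in dim light, then snap-freeze single-use aliquots and store at −80 °C, since repeated thawing can give you extra monomer and free pigment. You can leave the sucrose in, as it protects during freezing and helps the sample sink into the well. About 0.5 to 1 µg of chlorophyll per lane is a good starting load for a visible green marker.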